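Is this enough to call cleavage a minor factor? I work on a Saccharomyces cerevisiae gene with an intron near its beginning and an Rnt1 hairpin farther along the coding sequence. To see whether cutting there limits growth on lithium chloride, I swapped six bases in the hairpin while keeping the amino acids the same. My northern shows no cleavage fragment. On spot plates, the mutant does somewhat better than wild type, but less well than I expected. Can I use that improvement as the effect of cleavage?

Reading rescue straight off a cleavage-resistant mutant is standard, but it assumes the edit opened no other route to decay. Your six bases could have created a splice acceptor for the upstream donor, letting the spliceosome dispose of RNA that Rnt1 now spares. The cleavage assay would still look clean.

Look for a new pyrimidine, adenine and guanine in succession, particularly after a pyrimidine-rich stretch. Most importantly, delete a few codons in frame at the hairpin tip, and confirm that cleavage stops and the protein works. Then disable the donor in wild type and both mutants, and plate them together. Suspect splicing if the deletion rescues better, the donor change lifts your substitution to that level, and it does little alone. Interpret this carefully, because native splicing is lost too.

Sequence RT-PCR products spanning the donor, native acceptor and edit, ideally in a nuclear exosome mutant. Use an allele without new junctions, and measure growth rates at several lithium doses. This artifact is documented for only one gene, so yours may well pass.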